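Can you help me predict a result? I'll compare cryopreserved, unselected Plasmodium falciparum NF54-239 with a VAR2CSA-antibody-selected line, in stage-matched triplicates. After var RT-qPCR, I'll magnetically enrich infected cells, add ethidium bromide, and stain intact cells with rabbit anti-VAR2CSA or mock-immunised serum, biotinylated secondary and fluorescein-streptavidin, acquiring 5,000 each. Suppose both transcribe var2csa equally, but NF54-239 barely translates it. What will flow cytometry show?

The selected line should stain clearly for surface VAR2CSA, while NF54-239 should sit at or just above its mock-serum background, despite their equal transcript levels.

Ethidium bromide marks parasite nucleic acid, letting you gate infected cells apart from any remaining uninfected ones. Within that gate, most cells of a well-selected line should shift to higher fluorescein intensity with anti-VAR2CSA. For NF54-239, the immune and mock histograms should largely overlap, perhaps with a small positive tail. Antibodies on intact cells detect protein displayed on the red cell surface, and an mRNA that is barely translated supplies very little of it. Magnetic enrichment collects the mature, pigmented stages that normally display PfEMP1, and 5,000 infected cells per sample is ample to see a large difference.

One might wonder whether NF54-239 has also lost some export capacity, as cultured lines can. That would only lower a signal that is already near background, so it cannot change this prediction. It would matter if you used the staining alone to prove translational repression, but here poor translation is your premise. The selected line, meanwhile, was enriched precisely for its ability to display the protein.

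Report the percentage of positive infected cells and the median fluorescein intensity relative to each line's own mock-serum control. Both should be high for the selected line and low for NF54-239 across the triplicates.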